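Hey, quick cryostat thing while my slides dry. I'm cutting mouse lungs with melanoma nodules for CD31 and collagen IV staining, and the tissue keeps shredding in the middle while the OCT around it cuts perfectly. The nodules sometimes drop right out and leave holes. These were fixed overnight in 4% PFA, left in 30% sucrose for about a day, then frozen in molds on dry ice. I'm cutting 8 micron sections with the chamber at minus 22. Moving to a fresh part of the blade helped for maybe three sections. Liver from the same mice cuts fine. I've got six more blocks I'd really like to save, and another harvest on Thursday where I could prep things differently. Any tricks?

It sounds like the airspaces lack OCT, so the lung crumbles around the dense nodules.

- For now, warm the chamber and block to about minus 17 for 20 minutes and cut slowly at 12 to 14 microns. Smearing OCT on the face and refreezing helps, as does tape transfer.
- If that fails, thaw one block in PBS, return it to 30% sucrose overnight, then soak it in 1:1 OCT and 30% sucrose under gentle vacuum before re-embedding. Check its staining before committing the other five.
- On Thursday, inflate through the trachea with about 0.8 mL of 4% PFA, tie off, and fix for four to six hours, which is also kinder to CD31. After overnight sucrose, instill the OCT mixture and freeze. Leave the trachea attached for that second fill.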